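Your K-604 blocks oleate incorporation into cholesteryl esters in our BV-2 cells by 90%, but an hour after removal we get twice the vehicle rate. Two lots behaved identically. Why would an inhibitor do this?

This is most likely a real rebound from reversible inhibition. While K-604 blocks ACAT1, the cells keep making and taking up cholesterol and hydrolyzing stored esters, so free cholesterol builds up in the membrane around the enzyme. Once the drug is removed, the enzyme meets an enlarged supply of a molecule that is both its substrate and its activator, and it temporarily outruns the control. Your oleate pulse therefore shows real esterification but overstates enzyme recovery. The 90% block and matching lots suggest the compound is working properly.

I would check the possibilities in this order:

- A substrate rebound should be selective for cholesteryl esters and fade with time. Give 30 minute pulses at 0, 1, 2, 4, 8 and 24 hours after washout, and measure free and esterified cholesterol separately, although whole-cell values can miss a local buildup.
- Handling or normalization could inflate the rate. Check triglyceride and phospholipid labeling in your existing samples, which is the quickest test. If those doubled too, look at raw counts, protein values and oleate delivery. Give vehicle wells identical washes and fresh medium, because new serum supplies cholesterol, and wash gently, as BV-2 cells detach easily.
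- Increased ACAT1 is less likely, but worth a blot if treatment was long and the overshoot persists.

To measure recovery of the enzyme itself, lyse cells in 2.5% CHAPS with 1 M KCl before washout and at intervals over two hours. Dilute into phosphatidylcholine/taurocholate mixed micelles with excess cholesterol and assay with labeled oleoyl-CoA. K-604 inhibition survives this preparation, while a purely substrate-driven difference disappears, so activity should climb back to vehicle levels without overshooting.

Include wells that are washed and returned to K-604, which should stay inhibited. Don't count on a shorter pretreatment to avoid the rebound, since cholesterol accumulates within minutes.

If you want sustained inhibition, keep K-604 in the washes, the pulse and any downstream assay medium. That matters for phagocytosis or cytokine measurements, where washed cells could be esterifying faster than controls. If you want recovered cells, start with an overnight washout and confirm that the rate has returned to baseline. Pretreating both groups in lipoprotein-deficient serum may soften the rebound, although it also lowers basal esterification.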